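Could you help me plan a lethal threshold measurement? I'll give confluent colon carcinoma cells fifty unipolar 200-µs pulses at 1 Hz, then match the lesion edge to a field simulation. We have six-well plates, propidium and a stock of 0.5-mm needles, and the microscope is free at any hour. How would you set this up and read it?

Your pulses finish in under a minute, but the culture keeps changing until you look. Whenever a triggered effect fades, a delayed reading understates it. Immunologists meet this when they trap interferon inside stimulated monkey blood cells too late: it has already been secreted, and responders look silent.

Your lesion can contract overnight, probably because dead cells detach and survivors refill the space. Since the field falls roughly as 1/r, a retreat from 0.5 to 0.4 mm would inflate your threshold by about 25%.

Stain at 2–4 hours, which also lets temporarily permeable cells reseal. Not every lab sees the same behaviour, so check separate wells through 24 hours and adopt the time of the largest lesion after resealing.

Separately, pulses of about 100 µs or longer can blanket a thin cathode in gas and distort the field unpredictably. Start with a 1.2-mm cathode, centred 2.2 mm from a 0.5-mm anode, and look for bubbles at your highest voltage. Simulate that pair and measure outward from the anode's centre.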